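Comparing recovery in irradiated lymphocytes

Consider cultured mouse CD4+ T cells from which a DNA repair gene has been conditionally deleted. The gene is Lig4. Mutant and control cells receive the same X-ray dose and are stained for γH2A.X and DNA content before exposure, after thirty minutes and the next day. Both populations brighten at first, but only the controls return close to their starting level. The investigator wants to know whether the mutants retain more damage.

Such data arise because X-rays break both DNA strands, prompting kinases to phosphorylate nearby H2A.X. As the ends are rejoined, the mark fades. Its decline therefore gives an approximate record of repair.

Before interpreting any repair mutant, ask whether the missing enzyme opens DNA or closes it. Apex1 opens the backbone at abasic sites, and proliferating T cells without it can stain less than their bright, healthy counterparts while carrying more lesions. That pattern is not reported consistently, so workers studying Apex1 should test it alongside a direct lesion assay.

Lig4, however, encodes the ligase that closes double-strand breaks. Radiation has already supplied the cuts, and the deletion leaves them open and signaling. The conventional analysis is appropriate.

Gate viable, nonapoptotic G1 cells to limit background from replication and death. For each genotype, calculate the fraction of signal remaining as (late median − baseline median) / (early median − baseline median). A reproducibly larger fraction in the mutants indicates that more breaks remain unrepaired.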